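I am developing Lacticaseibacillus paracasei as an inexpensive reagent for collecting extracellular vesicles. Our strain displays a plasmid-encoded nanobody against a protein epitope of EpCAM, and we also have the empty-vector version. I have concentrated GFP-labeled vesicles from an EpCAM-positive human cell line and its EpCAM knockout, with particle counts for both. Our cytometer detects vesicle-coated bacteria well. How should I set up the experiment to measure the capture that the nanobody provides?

The usual approach is to block with albumin and subtract the knockout-vesicle signal, but that assumes both preparations are equally sticky. Knockout vesicles still carry the cell line's other glycoproteins, which may bind bacterial lectins that albumin cannot block. Target-free particles can adhere more than target-bearing ones, making real capture look small. The most useful change is to add a competing sugar during binding.

1. Make PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside, which is 9.7 mg/mL. Make a sugar-free batch too.
2. Adjust both vesicle stocks to the same particle concentration.
3. Dispense 3 × 10⁷ washed bacteria per tube. Pair each strain with each vesicle type, initially in both buffers, for eight conditions.
4. Try 2.5–20 µL of vesicles at a fixed final volume, and pick the dose that best separates capture from the knockout and empty-vector controls.
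5. Incubate at 4°C for 4–5 hours, treating this as an unoptimized starting point.
6. Wash the cells, for example twice in 1 mL of cold binding buffer. Fix in 4% formaldehyde and measure the percentage that are GFP-positive.
7. Compare buffers. With sugar, knockout binding should be low and alike on both strains, while EpCAM-vesicle binding to the display strain should hold. If background remains, titrate the sugar or try a different one.
8. Report all four values. Calculate capture as display minus empty-vector signal with EpCAM-positive vesicles. Keep this control, since sugar can increase it a little.
9. Stain the display tag separately. Perhaps only a third of cells will display the nanobody, which limits the positive fraction.

With enveloped particles on L. rhamnosus, background can fall roughly fivefold, but the evidence is limited and the role of lectins is inferred. Step 7 tells you whether it applies to your materials. If you later want total vesicle yield, including natural adhesion, leave out the sugar.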